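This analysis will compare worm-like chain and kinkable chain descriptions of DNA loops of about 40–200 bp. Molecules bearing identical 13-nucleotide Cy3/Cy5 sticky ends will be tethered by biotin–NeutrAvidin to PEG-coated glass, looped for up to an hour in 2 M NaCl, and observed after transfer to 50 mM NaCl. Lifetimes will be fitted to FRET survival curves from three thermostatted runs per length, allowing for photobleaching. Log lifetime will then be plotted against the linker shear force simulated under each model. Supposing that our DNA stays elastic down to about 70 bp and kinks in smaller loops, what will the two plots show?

A bent loop pulls on its annealed linker, and this shear accelerates dissociation approximately exponentially over the relevant forces. Log lifetime should therefore fall linearly with the true force, making the linker a gauge against which each model can be checked.

Salt strongly affects linker stability, but every loop opens through the same 13-base-pair duplex in 50 mM NaCl at the same temperature. Those kinetics set the shared intercept and slope, and provide no reason for a break at one loop length.

On the worm-like chain plot, loops from 200 to about 70 bp will follow a descending line. Smaller loops will lie increasingly above its extrapolation, because kinking relieves stress while the model keeps assigning higher forces.

On the kinkable chain plot, the larger loops will occupy nearly the same positions. With suitable kink energy and flexibility, the smaller loops will shift to lower forces and join the same line. We will read this departure under one model, and its removal under the other, as support for kinking below about 70 bp.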